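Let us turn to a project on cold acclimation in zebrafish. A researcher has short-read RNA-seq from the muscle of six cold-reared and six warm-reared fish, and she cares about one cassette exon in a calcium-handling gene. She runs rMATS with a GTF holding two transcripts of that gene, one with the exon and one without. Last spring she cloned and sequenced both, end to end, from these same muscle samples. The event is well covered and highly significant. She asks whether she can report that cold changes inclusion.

Before answering, we ask where the event's template came from, because rMATS constructs its comparisons from the transcripts it is given. Had she supplied a catalogue from many organs, it could have included forms that muscle never produces. Those entries can bring extra significant calls, some genuine and some describing a path that is not there. Even a very small P value would leave us needing to establish each path.

Here, though, the file holds two transcripts, and she has sequenced both in full from the samples under study. The inclusion path exists, the skipping path exists, and there is no unexpressed entry to create another template. She has no reason to compare annotations or gather more evidence about the structure.

What remains is the question that the test was designed to answer, namely whether the balance between the two forms differs. She should check that the individual fish agree, subtract mean inclusion in the warm group from that in the cold group, and give the difference with its P value and junction counts. So yes, she can report the change.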